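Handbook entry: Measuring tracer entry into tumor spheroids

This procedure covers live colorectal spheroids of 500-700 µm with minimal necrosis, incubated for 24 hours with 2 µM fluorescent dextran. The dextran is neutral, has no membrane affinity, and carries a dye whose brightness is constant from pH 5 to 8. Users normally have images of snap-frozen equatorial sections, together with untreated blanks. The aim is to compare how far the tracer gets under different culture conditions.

Fluorescence at any depth reflects both how much probe arrives and how much stays. Retention can dominate with pH-low insertion peptide variant 3, which inserts into membranes in acidic tissue and can leave the core of a large spheroid much brighter than its rim after a day. This dextran has no such mechanism, and its dye does not respond to acidity over the relevant range. Analyze it as a conventional penetration profile.

1. Select the section through the widest part of each spheroid. A glancing cut makes shallow tissue look central and exaggerates entry.
2. Use images taken at identical, nonsaturating settings, without aqueous washing of the sections. Saturation flattens the profile, while washing can move or remove free tracer.
3. Subtract the signal of the untreated blanks, because autofluorescence could otherwise pass for deep penetration.
4. Trace the surface and average intensity in 20 µm depth bands. Exclude folds and tears, which change brightness for reasons unrelated to transport.
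5. Calculate F(d) = I(d)/I(outer), where I(d) is corrected intensity at depth d and I(outer) is that of the outermost band. This allows profile shapes to be compared despite differences in overall brightness.
6. Report the depth at which F first falls to 0.5, along with F at the center. If it never falls that far, say so, since a tracer may spread throughout the spheroid in a day.
7. Compare conditions using spheroids of similar diameter, with one profile per spheroid. Neighboring bands are not independent replicates.

Read a steeper decline as poorer access to the interior, bearing in mind that tighter cell packing also leaves less space for tracer. No non-inserting peptide control or rim subtraction is needed, because there is no insertion signal to isolate. The outer signal is part of the distribution being measured.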